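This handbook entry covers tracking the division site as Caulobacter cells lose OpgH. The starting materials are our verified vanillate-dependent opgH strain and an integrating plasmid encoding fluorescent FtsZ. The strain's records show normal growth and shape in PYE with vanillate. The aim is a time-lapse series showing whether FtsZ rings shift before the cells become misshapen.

1. Introduce the reporter using M2G with 0.5 mM vanillate for recovery, selection and restreaking. Making a derivative can fail in PYE even when its parent thrives there, possibly because of low osmolarity.
2. Give plates three to five days at 30°C, because growth is slower.
3. If nothing correct appears, check the medium and inducer at each stage before picking more colonies, since screening cannot find cells that never survived.
4. Move the verified derivative into PYE with vanillate, which suits established strains, and wash out the inducer to start imaging.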